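At a glance I'd have taken a brighter free-DNA band on a gel to mean that a ligand had loosened a protein's grip. My reading says otherwise. The ligand may simply keep protein and DNA from precipitating together, and the band brightens either way.

I've also been reading about non-infectious virus-like particles, scored by spinning their shell protein out of culture fluid. A mutant can score well without making recognisable particles, probably because aggregates on membrane fragments spin down too. Neither signal distinguishes the process of interest from a second source.

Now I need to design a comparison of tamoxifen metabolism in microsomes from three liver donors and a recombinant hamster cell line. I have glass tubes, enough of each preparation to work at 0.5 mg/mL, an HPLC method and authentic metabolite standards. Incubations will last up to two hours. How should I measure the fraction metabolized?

A shrinking parent peak would be my band or pellet. Metabolism corresponds to true release or assembly, and non-metabolic loss is the second source, ready to inflate my answer. The resemblance is only logical, since I can't assume that anything aggregates here.

What the analogies wouldn't tell me is that this loss can vary by tens of percentage points between preparations, even in glass at matched protein. The evidence is narrow and the cause unknown. Against a hamster control, an inactive donor could look active.

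I therefore won't borrow a control, even for a first estimate. All four preparations get tubes with and without NADPH, sampled from time zero. Within each, I'll divide the difference in parent by the starting amount. Where background or scatter rivals depletion, I'll use summed, background-corrected moles of metabolites over starting moles of parent, reported as a lower bound.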